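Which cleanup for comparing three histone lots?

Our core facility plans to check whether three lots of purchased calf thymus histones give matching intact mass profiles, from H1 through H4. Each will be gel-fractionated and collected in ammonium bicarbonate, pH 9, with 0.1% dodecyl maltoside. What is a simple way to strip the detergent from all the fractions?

Most people would try acetone first, but precipitating histones dissolved in that buffer this way hides H1 and adds +98 Da satellites, so matching profiles could conceal real differences. This isn't well documented, and nobody can promise that real gel fractions do the same. Trichloroacetic acid (about 25%, 30 minutes on ice, then a spin and two cold acetone rinses) keeps H1. It also enriches it, so the ratios won't be true lot compositions. Use TCA for all three lots unless splitting a fraction between both methods shows that acetone preserves H1 without satellites.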